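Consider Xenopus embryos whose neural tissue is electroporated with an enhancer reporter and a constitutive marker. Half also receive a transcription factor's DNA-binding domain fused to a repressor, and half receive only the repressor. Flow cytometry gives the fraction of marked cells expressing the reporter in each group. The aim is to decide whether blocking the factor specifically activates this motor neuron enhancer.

The usual test asks whether the fusion-to-repressor ratio F exceeds 1, which confuses general and specific effects. Suppose the fusion multiplies enhancer activity generally by G, possibly severalfold, and this enhancer's by a further S. Away from saturation, F(candidate) = G × S. An enhancerless reporter offers almost nothing to multiply, so it cannot reveal G. An active enhancer from an unrelated neural cell type, independent of the factor and tested in the same backbone under both effectors, gives F(reference) ≈ G. Hence S ≈ F(candidate) / F(reference). Claim specificity only when the candidate rises significantly and S clearly exceeds 1 across independent experiments.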